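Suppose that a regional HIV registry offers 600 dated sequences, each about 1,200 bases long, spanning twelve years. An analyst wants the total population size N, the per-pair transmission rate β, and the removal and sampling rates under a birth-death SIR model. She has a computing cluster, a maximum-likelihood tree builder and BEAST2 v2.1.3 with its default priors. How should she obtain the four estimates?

Two of her unknowns act together, since early growth reflects βN. Knowing a rectangle's area says little about its width, and likewise a fit can get a product roughly right while dividing it badly between its factors.

Which way it errs cannot be deduced from this. For unknown reasons, default BEAST2 v2.1.3 can overestimate N roughly fivefold and underestimate β roughly tenfold, despite converging. She would then describe a small population with intense transmission as a large one with weak transmission.

She should therefore divide the work. BEAST2 supplies removal and sampling rates, for which it tends to be the more accurate method. N and β get a second estimate from approximate Bayesian computation, which searches for parameters whose simulated trees resemble the observed one.

She builds a rooted, time-scaled tree and simulates about ten trees per proposal, each pruned to 600 tips. She ladderizes all trees, divides their branch lengths by the mean, and scores resemblance with a tree-shape kernel, starting with decay λ = 0.35 and branch-length tolerance σ = 2. The averaged, normalized scores guide a chain of about 10,000 steps.

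Because not every laboratory finds the bias, she should test both methods on simulated alignments resembling the registry's, and report N and β with the errors measured there.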